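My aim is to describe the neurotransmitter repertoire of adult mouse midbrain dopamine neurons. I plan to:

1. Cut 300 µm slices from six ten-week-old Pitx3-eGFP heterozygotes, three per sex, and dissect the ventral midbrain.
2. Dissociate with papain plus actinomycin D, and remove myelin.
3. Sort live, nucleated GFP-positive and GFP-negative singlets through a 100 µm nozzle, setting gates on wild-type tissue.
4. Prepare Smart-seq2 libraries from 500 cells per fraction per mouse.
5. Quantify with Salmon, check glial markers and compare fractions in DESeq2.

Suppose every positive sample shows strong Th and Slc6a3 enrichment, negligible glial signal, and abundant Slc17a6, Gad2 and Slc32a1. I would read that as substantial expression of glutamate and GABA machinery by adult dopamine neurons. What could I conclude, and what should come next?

Picture one tube of 500 green cells, and consider what could produce this result. Dissociation can induce transcription, but actinomycin D limits that, and these transmitter genes are not typical stress genes. Negligible glial signal argues against wholesale sorting contamination, although it says little about unwanted neurons. Reduced Pitx3 dosage in a knock-in heterozygote deserves a thought, but seems unlikely to create two extra transmitter programs.

The more serious question is whether green means dopaminergic. Wild-type gates establish that the fluorescence is real, while GFP itself reports Pitx3 locus activity. That may extend to related neurons with little or no dopamine machinery, in a region where glutamate and GABA neurons are intermingled with dopamine cells. Suppose, purely for illustration, that our tube holds 425 dopamine neurons and 75 of those neighbors. We would see strong Th and Slc6a3, clean glial markers and plenty of Slc17a6, Gad2 and Slc32a1, without any cell expressing both programs. All six mice could agree because they share the reporter.

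The negative fraction does not rescue us. Adult neurons survive dissociation poorly, so that fraction may be largely non-neuronal, making almost any neuronal transcript look enriched among green cells. Genuine coexpression is plausible, especially for Slc17a6 in the medial ventral tegmental area, but pooling has erased the information needed to distinguish it from a mixture.

We can therefore conclude that the sorted Pitx3-GFP population contains transcripts for all three transmitter systems. I am confident that assigning them to dopamine neurons risks overstating coexpression, though I cannot say by how much. The one addition I would make is multiplex single-molecule in situ hybridization on intact adult sections from this line, combining GFP, Th and Slc6a3 with the glutamate or GABA markers across the nigra and ventral tegmental area. We would count how often those transcripts lie within dopamine neurons and how often they lie in green cells lacking dopamine markers. That would support a claim about expression, while actual release would remain untested.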